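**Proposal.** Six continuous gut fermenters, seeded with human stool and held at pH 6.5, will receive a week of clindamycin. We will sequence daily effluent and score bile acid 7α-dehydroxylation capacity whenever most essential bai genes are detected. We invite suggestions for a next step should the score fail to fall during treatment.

**Review.** The score assumes that its markers stay exclusive after the population is upended. Wherever bystanders can satisfy a rule, they inflate the target's count. Sorting brain astrocytes on any detectable ACSA-2 staining, for instance, also collects neuronal and vascular material, possibly because astrocyte membrane sticks to it.

Here, surviving bacteria with related enzymes could keep the score positive, making a lost pathway look resistant to treatment. That is untested in fermenters, but short bowel stool can contain baiA, baiB, baiCD, baiF and baiH together with negligible secondary bile acids.

I would rescore on baiE, welcoming baiG and baiI without requiring them. Extend the references beyond Clostridium scindens before believing negatives, and keep the thresholds, as looser ones can catch stray baiE-like genes. Then test whether conversion of added cholic acid to deoxycholic acid tracks the new calls.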